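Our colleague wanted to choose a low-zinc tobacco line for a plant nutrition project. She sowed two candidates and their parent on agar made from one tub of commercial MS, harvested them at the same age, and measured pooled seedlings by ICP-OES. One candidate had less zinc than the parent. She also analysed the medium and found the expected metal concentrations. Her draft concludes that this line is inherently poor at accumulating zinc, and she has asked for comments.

The conclusion needs testing on medium assembled from individual salts. A commercial mix may carry citrate, a chelator missing from the standard recipe, which can decrease seedling iron and create zinc differences between lines. Elemental analysis cannot detect citrate, and using one tub does not help when lines respond differently. The evidence is slight and comes from Arabidopsis, so she should check tobacco as follows.

Each litre needs 1650 mg ammonium nitrate, 1900 mg potassium nitrate, 370 mg magnesium sulfate heptahydrate, 170 mg potassium dihydrogen phosphate and 440 mg separately dissolved calcium chloride dihydrate. Thousandfold stocks should deliver 6.2 mg boric acid, 16.9 mg manganese sulfate monohydrate, 8.6 mg zinc sulfate heptahydrate, 0.83 mg potassium iodide, 0.25 mg sodium molybdate dihydrate, and 0.025 mg each of copper sulfate pentahydrate and cobalt chloride hexahydrate. A hundredfold stock, protected from light, provides 27.8 mg ferrous sulfate heptahydrate with 37.3 mg disodium EDTA dihydrate.

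After confirming that no supplement contains citrate, she should divide each batch into three. Adding 0, 0.5 and 1 mL of 100 mM citrate per litre gives 0, 50 and 100 µM. Each portion is adjusted to pH 5.7 with KOH, then autoclaved with agar. Her original product makes a fourth medium, and she should ask its maker for every ingredient, stabilisers included.

All three lines go on every medium, with three or more replicate pools of roughly 200 seedlings taken on day 10. A second, later harvest would help, because age alone can bring out a difference.

For each metal, she should then compare candidate-to-parent ratios across media and test for an interaction between line and citrate. An unchanging low ratio would support her reading. If only the commercial and supplemented plates show the deficit, she should confirm that the product's own citrate level recreates it. That would be a real but conditional phenotype, which citrate-free plates alone could miss. Either way, her draft should state each medium's origin and citrate content.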